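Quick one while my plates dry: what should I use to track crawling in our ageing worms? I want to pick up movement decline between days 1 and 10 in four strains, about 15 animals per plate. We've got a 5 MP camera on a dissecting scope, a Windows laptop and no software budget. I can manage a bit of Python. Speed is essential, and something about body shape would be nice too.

Use Tierpsy Tracker. It's free, runs on Windows, handles 15 worms comfortably, and gives you speed, curvature and head and tail movement in HDF5 files that you can read in Python. Installation is the fiddliest part, so follow the project's current Windows instructions.

I'd start with this setup:

- Record three to five minutes at 15 frames per second or more, with fixed exposure and even transmitted light.
- Aim for about 10 µm per pixel, which gives you a field of roughly 25 by 19 mm and enough detail for posture.
- Use a thin lawn small enough to fit in view. Move worms to fresh recording plates 30 minutes beforehand, since eggs, larvae and old tracks confuse segmentation.
- Film at least three plates per strain on days 1, 3, 5, 7 and 10, mixing the strain order, and repeat with independent cohorts. Treat the plate as your replicate, because identities get lost in collisions.
- Finish each video with a consistent tap and another minute of recording. Stimulated speed helps separate worms that can't move from those that are just sitting still.

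Choose a few readouts in advance, such as median speed, 90th percentile speed, fraction of time paused and midbody curvature. If you use FUdR, use it for every strain, as it can affect ageing. Otherwise, transfer daily during egg laying.

If Tierpsy won't install or overwhelms the laptop, Fiji with wrMTrck is the easiest free alternative and gives good speeds, though only crude shape measures. Python with trackpy also works if you need just centroid speed and want to script everything.

Before starting the cohort, film a stage micrometer and run one young and one old plate through the whole analysis. Background subtraction can erase worms that barely move, making old populations look healthier, so check the tracked count against your own.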